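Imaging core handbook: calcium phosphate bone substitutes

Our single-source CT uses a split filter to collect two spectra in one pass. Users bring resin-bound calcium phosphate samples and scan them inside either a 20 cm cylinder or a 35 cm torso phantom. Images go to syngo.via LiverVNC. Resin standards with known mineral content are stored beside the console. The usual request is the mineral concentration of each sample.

1. Image the standards, including plain resin, in both holders. The surrounding bulk changes the spectra reaching the sample.
2. Plot low-energy HU against high-energy HU and record each holder's slope as its ratio. Expect a smaller value in the torso, but confirm it, because few systems have been characterized. Sequential 80/140 kV scanning can show the opposite trend.
3. Deactivate the iodine beam-hardening correction. This step matters most. Calculated concentration scales roughly with 1/(R − 1), and an iodine-sized adjustment appears to push the effective ratio R near or below one. Torso results can then saturate high or low. Sequential scans fail less visibly, retaining calcium and reading about 20% short.
4. Enter the slope for the holder actually used. Borrowing the other can cost a couple of hundred HU even without the correction.
5. Set fat and resin as basis materials to represent the background, and calibrate enhancement against concentration separately for each holder, since enhancement also depends on size.
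6. Compare subtracted standards with plain resin before reporting. Increasingly bright standards mean the ratio is too high, and increasingly dark ones mean it is too low.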